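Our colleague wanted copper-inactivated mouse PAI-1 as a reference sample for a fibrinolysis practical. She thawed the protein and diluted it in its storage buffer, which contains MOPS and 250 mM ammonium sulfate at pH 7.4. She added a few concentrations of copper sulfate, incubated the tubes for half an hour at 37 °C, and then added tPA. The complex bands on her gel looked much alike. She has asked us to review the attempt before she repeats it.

Most people would add more copper, but she should lower the salt first. Ammonium sulfate preserves PAI-1 and also masks its copper response. Halving activity in 30 minutes takes roughly 150 µM copper at 100 mM salt, but over 1000 µM at 250 mM. She should store the protein cold as before, then dilute two volumes with three of MOPS lacking ammonium sulfate just before titrating at pH 7.4. Those midpoints may not transfer exactly to her mouse protein, so she should run both salt levels, each with its own copper-free control.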